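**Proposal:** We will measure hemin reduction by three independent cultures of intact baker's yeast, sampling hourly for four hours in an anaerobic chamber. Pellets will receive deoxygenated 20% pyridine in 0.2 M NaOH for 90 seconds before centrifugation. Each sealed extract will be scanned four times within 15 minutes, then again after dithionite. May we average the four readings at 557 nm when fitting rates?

**Review:** Averaging assumes a steady signal, so I considered whether the treatment could injure the cells enough to create a result of its own. Plant embryos given a hormone synthesis inhibitor straight after dissection can die, for unknown reasons, and so mimic a specific developmental block.

Such an error requires an exposure beyond what the system tolerates. In this assay, 40% pyridine on the cells drives the ferrous reading upward, probably by letting their reductants escape. Yours meet only 20%, briefly, and with another yeast, Candida albicans, 10–20% gives fairly stable readings even with NaOH present.

Keep the extraction as written and average the four scans, provided that they show no drift. Divide each blanked, baseline-corrected mean by the corresponding value after dithionite, and multiply by 100. Fit that percentage against incubation time, treating the three cultures' slopes as your replicates.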